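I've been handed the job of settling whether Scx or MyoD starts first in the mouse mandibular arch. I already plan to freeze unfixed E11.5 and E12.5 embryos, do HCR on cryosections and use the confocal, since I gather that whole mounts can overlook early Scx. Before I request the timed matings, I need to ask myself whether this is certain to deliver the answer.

It isn't certain to, although I have chosen the right preparation. Fresh-frozen sections pick up low facial Scx at E11.5, when a fixed whole mount shows none in the jaw even with twice the probe. So I can expect to see expression that I would otherwise miss.

My weak point is the age range. MyoD is also detectable at E11.5, so my youngest embryos may simply give a tie. I could then say only that both start at or before E11.5. Their real order is unresolved, and sections aren't guaranteed to catch the very first transcripts at younger stages.

I also need to establish where the signal sits, because facial Scx needn't be mandibular. I'll keep arch landmarks in view and compare faint staining with a no-probe slide at unchanged confocal settings.

I'll keep the unfixed OCT blocks, on-slide HCR for both genes and uncleared imaging, and report each date as the earliest detection by that method. Today I'll add E10.5 and E11.0 to the mating request.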